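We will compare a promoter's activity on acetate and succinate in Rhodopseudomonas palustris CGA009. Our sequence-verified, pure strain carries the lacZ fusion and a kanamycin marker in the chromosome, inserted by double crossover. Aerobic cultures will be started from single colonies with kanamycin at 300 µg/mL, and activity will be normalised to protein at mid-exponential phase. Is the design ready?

Review. Differences in growth phase might confound the comparison, but harvesting both cultures at mid-exponential phase addresses that. The design also grows cells with a costly addition before assaying them, which can enrich descendants that lack it. For this to happen quickly, such descendants must arise readily, as they do when a plasmid fails to reach both daughters.

In CGA009, pBBR1 with lacZ falls below one copy per chromosome under kanamycin, probably because plasmid-free cells are poorly killed. Activity then reads low, and gentamicin is preferred.

Here there is no reporter plasmid to lose. The fusion is copied and partitioned with the chromosome, and a double crossover leaves no duplicated vector flanks through which it could loop out. Its inheritance does not depend on how well kanamycin kills. Use the existing strain and marker, and run the comparison as written.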